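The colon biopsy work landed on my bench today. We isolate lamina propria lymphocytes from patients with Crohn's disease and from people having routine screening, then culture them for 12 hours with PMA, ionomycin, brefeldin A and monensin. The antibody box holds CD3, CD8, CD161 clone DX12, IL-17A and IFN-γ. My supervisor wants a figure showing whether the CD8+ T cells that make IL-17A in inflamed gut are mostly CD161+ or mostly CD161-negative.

A rushed figure could show a large population of CD161-negative IL-17A producers that the assay itself had created. Strong stimulation strips much of the CD161 from the surface, apparently into the cell, so staining before fixation puts responders in the wrong quadrant. I can get at least some of that signal back by using DX12 after permeabilization.

Each patient needs an unstimulated reference that goes through the same handling. At harvest I start with viability dye, then stain only CD3 and CD8 on the surface. Next I fix and permeabilize with the Foxp3/transcription factor kit and block Fc receptors. Only now does DX12 go in, mixed with anti-IL-17A and anti-IFN-γ in permeabilization buffer, for 30 minutes at 4°C. Two washes in the same buffer follow, and then I acquire.

I will draw gates from permeabilized fluorescence-minus-one tubes and look for nonspecific binding on a CD161-negative population within the sample. The plotted value is the count of CD161+ IL-17A+ CD8+ T cells over the count of all IL-17A+ CD8+ T cells, and likewise for IFN-γ. The axis must say combined surface and intracellular CD161.

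The size of the bias is poorly established, so I will split a few high-yield samples four ways, with or without stimulation and with CD161 stained before fixation or after permeabilization. Dividing stimulated by unstimulated CD161+ frequency gives retention, which the later stain should bring closer to one. The unstimulated tubes should roughly match. If permeabilization lowers their signal I suspect epitope damage, and if it raises it I suspect background or a preexisting internal pool. If retention stays low, I examine death and stimulate for less time.

The legend should admit that recovery may be incomplete and may include trapped new protein. To identify cells that began as CD161+, I would have to sort before stimulating.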